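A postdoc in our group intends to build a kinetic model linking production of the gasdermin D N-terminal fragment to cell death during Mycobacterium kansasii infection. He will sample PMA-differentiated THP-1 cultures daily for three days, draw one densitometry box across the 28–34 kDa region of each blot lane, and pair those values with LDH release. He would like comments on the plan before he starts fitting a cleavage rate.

Signal in that region comes from two forms of gasdermin D. THP-1 cells infected with M. kansasii produce a doublet at 30–32 kDa, recognized by two different antibodies, and only its upper member runs with the canonical pore-forming fragment. One wide box would feed both into the model as a single species.

He should prepare a standard by exposing differentiated THP-1 cells to LPS (100 ng/mL, 4 hours) and then nigericin (20 µM, 30 minutes). It belongs on each 12% Bis-Tris gel, alongside the time course and matched uninfected samples. Only the band level with that standard should enter the model as the canonical fragment. The other gets its own column, marked unassigned.

Because the lower band could be canonical fragment that was later trimmed, leaving it out may undercount cleavage, just as pooling may overcount it. A link to LDH release would also need a separate test of whether death requires gasdermin D. He should fit the matched band, refit with both, and report whether his conclusion about the rate survives.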